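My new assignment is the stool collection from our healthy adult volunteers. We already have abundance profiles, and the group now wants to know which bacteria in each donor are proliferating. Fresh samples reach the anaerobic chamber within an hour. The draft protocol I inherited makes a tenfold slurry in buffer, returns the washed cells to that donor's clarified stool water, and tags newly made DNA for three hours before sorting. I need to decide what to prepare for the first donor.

I need broth ready. Mouse fecal bacteria hardly incorporate EdU in diluted supernatant alone, probably because they cannot replicate there, whereas adding an equal volume of reduced BHI gives roughly pure-broth labeling. I cannot assume that ratio holds for human stool. I will therefore blend stool water with reduced BHI at 0, 25, 50, 75 and 100% broth, subtract clicked no-EdU backgrounds, and keep the lowest percentage that approaches pure broth. My results will show who can replicate in that blend, which may differ from who replicates inside the donor.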